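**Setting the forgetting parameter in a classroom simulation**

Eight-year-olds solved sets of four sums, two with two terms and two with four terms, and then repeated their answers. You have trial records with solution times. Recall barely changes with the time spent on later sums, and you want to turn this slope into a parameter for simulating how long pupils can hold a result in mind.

Re-estimate the slope first. Children recall answers to multi-step sums worse, although an answer's own sum adds nothing to its wait. In your sets, the longest waits tend to go to the easier, short-sum answers, which hides forgetting.

Score recall against each child's stated answers. Fit a logistic model with child, categorical position, session, own sum length and subsequent solution time. Give the simulation both the time coefficient, which includes interference, and the own-length cost. Confirm them using sets with varying numbers of long sums, since a fixed mix cannot also separate preceding lengths.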